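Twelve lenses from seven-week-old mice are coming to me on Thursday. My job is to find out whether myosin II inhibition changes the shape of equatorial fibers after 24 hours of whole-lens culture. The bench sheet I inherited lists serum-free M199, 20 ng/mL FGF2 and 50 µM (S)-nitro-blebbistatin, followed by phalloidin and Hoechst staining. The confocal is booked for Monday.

That 20 ng/mL of FGF2 is about twenty times what these lenses need. It looks modest beside explant differentiation doses, yet it would squeeze the basal tips together and suppress normal lamellipodia in my controls. I will use 1 ng/mL, adding 10 µL of 1 µg/mL stock per 10 mL. I will also lower nitro-blebbistatin to 40 µM, since fibers turn abnormal at 50 µM.

These amounts have limited backing, so I will fix two lenses immediately and check that vehicle lenses retain the same smooth hexagons and more posterior lamellipodia.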